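Depth profiles from membrane simulations are meant to show how much calcium gathers at the lipids. Used to compare binding, they mislead, because bound ions and free, water-coated ions share the same depth. Strongly and weakly binding models look similar until direct contacts are counted.

Any tally based on position alone can blur differences in attachment this way.

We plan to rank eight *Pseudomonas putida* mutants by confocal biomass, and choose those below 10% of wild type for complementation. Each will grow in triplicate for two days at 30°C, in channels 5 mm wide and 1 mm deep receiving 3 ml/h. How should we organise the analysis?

Our stacks are the depth profiles, and unattached bacteria are the free ions. At about 1 mPa of shear they can remain on the glass, lifting a severely defective mutant above the cutoff in all three replicates. We cannot count contacts as a simulator can, so we must clear loose cells before collecting the data.

1. On spare wild-type channels, find a higher flow and a duration at which drifting ceases and biomass plateaus without tearing.
2. Flush every channel at those settings with medium at 30°C, recording the rate in ml/h.
3. Resume 3 ml/h and stain with SYTO 9 and propidium iodide.
4. Apply the cutoff to retained biomass, and check that residual clumps are alive before listing them as biofilm.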